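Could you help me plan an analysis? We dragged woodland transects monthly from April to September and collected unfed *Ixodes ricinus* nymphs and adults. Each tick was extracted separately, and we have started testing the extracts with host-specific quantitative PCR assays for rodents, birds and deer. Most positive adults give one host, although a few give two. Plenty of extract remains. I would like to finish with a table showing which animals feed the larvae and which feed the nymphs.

Your adults have each fed twice, and either meal could be the one you detect. Ticks digest blood inside midgut cells, where larval host DNA can survive both molts. It may appear about as often as nymphal host DNA, sometimes alone. Labeling every adult detection nymphal would therefore credit larval hosts with feeding nymphs and make the stages look too similar.

1. Assay every extract in triplicate with negative controls, since one aliquot can miss scarce template.
2. Estimate larval hosts from your nymphs, which have fed once.
3. Label all adult detections "larval or nymphal meal, stage unresolved," including lone ones. Neither signal strength nor expected host preference can date a meal.
4. Keep both hosts in mixed adults if controls are clean and cross-reaction is excluded. Investigate more than two per adult, or more than one per nymph, for contamination or interrupted feeding.
5. For each stage, divide each host's detections by all host detections, counting a host once per tick. Call these shares of detected meals, and do not correct for blood DNA content.
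6. Compare detection rates and shares by month. Signals fade after molting, at rates that can differ by host, so seasonal shifts need not mean changed feeding.
7. Test claims about nymphal hosts with (A − fL)/(1 − f), where A is a host's share in adults, L its share in nymphs, and f the larval fraction of adult detections. This assumes comparable cohorts and detectability. Vary f widely, exclude values giving negative shares, and keep only conclusions that hold throughout.

To fill the nymphal column of your table, you need independent evidence, such as nymphs collected from animals.

The evidence for carryover is thin, and laboratories report mixed results, so borrow no fixed value of f. Check your own assays on adults reared on different blood at each stage.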